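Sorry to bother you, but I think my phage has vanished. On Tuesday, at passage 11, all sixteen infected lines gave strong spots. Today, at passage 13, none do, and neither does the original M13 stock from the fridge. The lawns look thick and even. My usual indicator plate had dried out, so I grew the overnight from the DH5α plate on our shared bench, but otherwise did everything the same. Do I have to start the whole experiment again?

No, your phage is almost certainly still there. Ordinary DH5α has no F plasmid, so it cannot make the pilus that M13 uses to get in, and it gives a healthy lawn with no spots however much phage you add. Your fridge stock failing too is the giveaway, since M13 is very stable and would hardly vanish from that tube and sixteen lines at once.

Streak your usual indicator from the freezer, or borrow an F′ strain such as XL1-Blue, ER2738 or JM109. Use a plate that maintains the F′, meaning tetracycline for the first two or glucose minimal medium with thiamine for JM109. The uninfected ancestor of your experiment will also work. Grow a colony at 37 °C to an OD600 of about 0.5, pour fresh lawns, and spot the passage 13 supernatants alongside the original stock and a drop of plain medium. Include Tuesday's samples if you still have them. You should see spots again the next morning.

Meanwhile, keep passaging on schedule, put today's supernatants in the fridge, and freeze some of each culture in 15% glycerol. As long as the DH5α was used only for lawns, the lines themselves are unaffected. If you also add fresh host at each passage and used that overnight for it, go back to the last samples saved before the swap, which costs you only a passage or two.

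Should the original stock still give nothing on the new lawn, suspect that the indicator has lost its F′, and try another colony from a selective plate. Check the incubator as well, because pili are poorly made at 30 °C and below. If the stock works but a particular line stays blank, test that line by M13 PCR and revive it from its last positive sample if needed.

It is worth freezing a few indicator aliquots of your own, so that a dried plate never leaves you short again.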